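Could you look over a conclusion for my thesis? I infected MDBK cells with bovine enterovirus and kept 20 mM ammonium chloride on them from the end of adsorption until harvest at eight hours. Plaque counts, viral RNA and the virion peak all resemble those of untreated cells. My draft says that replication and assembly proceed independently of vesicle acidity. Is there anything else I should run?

Yes, stagger the start of treatment. Drug present throughout can leave yields normal even when the same dose, first given during exponential growth, sharply lowers all three readouts. How often this happens is unknown, so check directly.

From your own growth curve, choose closely spaced additions: after adsorption, before the rise, midway, at its end and on the plateau. Use separate cultures with matched medium changes, harvest together and compare log10(treated/control). Keep your conclusion only if no addition inhibits and a pH probe confirms that the vesicles were neutralized.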